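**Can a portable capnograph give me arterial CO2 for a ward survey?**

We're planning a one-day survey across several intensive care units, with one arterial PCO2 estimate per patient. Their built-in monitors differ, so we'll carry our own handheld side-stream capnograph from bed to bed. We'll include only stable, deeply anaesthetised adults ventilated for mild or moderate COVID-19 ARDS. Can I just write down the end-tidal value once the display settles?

**Best answer**

That would leave you around 11 mm Hg low on average. Dead space dilutes the gas before it reaches any analyser, handheld ones included, and the shortfall is too variable to fix with a constant.

Ask the bedside clinician to confirm that the patient is passive and can tolerate apnoea. Have them dial in a rate of 10 with an inspiratory-to-expiratory ratio of 1:2, then apply a 10-second end-inspiratory hold. Take your number at the end of the first exhalation, which lasts 4 seconds, and have the settings put back. Watch the trace, since the display may average several breaths.

This wipes out the mean underestimate. Expect about 1–2 mm Hg above pre-hold arterial PCO2, with roughly half the scatter. It doesn't demonstrate that the dead space has disappeared.

Use that value for your survey. Get a blood gas wherever being 8 mm Hg wrong would affect treatment, or if a patient has obstructive disease, embolism, brain injury or hypocapnia, where the method hasn't been established.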